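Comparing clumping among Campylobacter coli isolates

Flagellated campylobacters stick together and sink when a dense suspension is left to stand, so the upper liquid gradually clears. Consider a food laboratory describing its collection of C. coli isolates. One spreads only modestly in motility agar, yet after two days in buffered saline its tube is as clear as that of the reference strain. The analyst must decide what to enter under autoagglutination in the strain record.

An entry of "normal" would claim more than the tubes show. In the related species C. jejuni, the suspending medium can determine whether a partial defect appears at all. Buffered saline and plain Mueller-Hinton broth can miss a weakness that becomes visible in the same broth with 0.002% Tween-20. A two-day wait also lets slow cells catch up.

The evidence is narrow even in C. jejuni, so for C. coli the analyst should compare all three liquids directly. Suspend the isolate, the reference and an aflagellate control at OD600 1.0, in triplicate 5 mL portions in glass tubes. Measure the uppermost 1 mL immediately (A) and after 24 undisturbed hours at room temperature (B). The percentage agglutinated is 100 × (A − B) / A. Should both isolate and reference have cleared already, use additional tubes for earlier readings.

Repeat the chosen conditions on fresh growth, and enter each result with its medium and time. Agreement in a single liquid does not establish that the flagella are normal, which is better checked by electron microscopy.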